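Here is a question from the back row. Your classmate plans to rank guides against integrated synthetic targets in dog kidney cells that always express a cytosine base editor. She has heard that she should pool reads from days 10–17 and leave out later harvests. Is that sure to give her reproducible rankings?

No, those dates are only starting values in dog cells. In human leukemia cells constitutively expressing such editors, editing and replicate agreement fall from about three weeks after infection despite maintained coverage, and pooling days 10–17 works well. She should assume the same risk, infect two replicates separately, and freeze pellets every three or four days. Then she compares mean editing and replicate correlation at day 14 and her last harvest. If both hold, she keeps that harvest. She should budget for a fall in either, which means sequencing the intervening pellets and pooling each guide's reads across only the stable days.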